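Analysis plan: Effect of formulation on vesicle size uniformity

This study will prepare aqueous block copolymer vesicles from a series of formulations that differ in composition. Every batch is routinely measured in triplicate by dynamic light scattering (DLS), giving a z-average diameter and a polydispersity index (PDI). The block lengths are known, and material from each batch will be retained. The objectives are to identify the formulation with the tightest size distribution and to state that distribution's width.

The primary outcome will be σR/R, the standard deviation of the vesicle radius divided by its mean, fitted from small-angle X-ray scattering (SAXS). R is measured to the middle of the membrane.

PDI will serve only to flag clearly broad batches. It responds strongly to aggregates, underweights small particles and does not identify shape. A value under 0.1 can therefore belong to a broad sample, and neighbouring values can put batches in the wrong order. We will not convert √PDI into a width, since it can err in either direction and triplicates establish only precision.

1. Every candidate will be examined by transmission electron microscopy (TEM) for size range and mixed morphologies. Weakly scattering small spheres can escape even a good SAXS fit.

2. SAXS will be collected at about 1% w/w, aiming for scattering vectors below the first minimum at q ≈ π/R. Repeated fringes will indicate a narrow distribution. The minimum near 2π/T reflects membrane thickness T and will be identified separately.

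3. The vesicle model will have independent Gaussian distributions for R and T. The stabilizer's radius of gyration will be fixed at Rg = √(contour length × Kuhn length/6). Because instrumental smearing mimics breadth, we will model it or omit affected points near the beamstop. Multilamellar or aggregated samples will require another model.

4. Batches will be ranked by σR/R, with roughly 15% described as relatively narrow and roughly 30% as broad. These labels rest on limited, model-dependent evidence, so we will check them against our micrographs.

5. The overall diameter, 2(R + T/2 + 2Rg), will be compared with the z-average. Agreement will support the size alone. DLS may read substantially higher for large, broad vesicles.

If SAXS is unavailable, we will measure several hundred vesicles per batch, preferably by cryo-TEM to avoid drying distortion. Batches with DLS data alone will be reported by z-average and PDI, with uniformity and close rankings declared unresolved.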